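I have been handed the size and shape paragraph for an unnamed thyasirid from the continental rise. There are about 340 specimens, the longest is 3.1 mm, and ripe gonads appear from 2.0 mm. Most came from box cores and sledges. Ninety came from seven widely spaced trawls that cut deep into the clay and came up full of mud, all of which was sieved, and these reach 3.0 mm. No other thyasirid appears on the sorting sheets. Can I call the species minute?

What would make me hesitate? Ripe gonads don't settle it, because a bivalve can go on growing and changing outline after it first breeds. If I had only the cores and sledges, the specimen count wouldn't settle it either. Sledges skim and cores cover little ground, so large animals that lived deeper, or were scarce or clumped, could be missed at every station. I would then have to find samples that dug deeply and moved plenty of sediment, or say that full-grown size was unconfirmed.

But I already have those samples. Seven trawls went well into the clay at separate places, their whole loads were sieved, and their shells stop at practically the same length. With no other thyasirid on the sheets, large individuals haven't been filed under a second name either.

I can describe this in the ordinary way, taking the outline from the largest shells and choosing a well-preserved one as holotype. My paragraph will begin, "Shell minute, to 3.1 mm, with ripe gonads from 2.0 mm."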